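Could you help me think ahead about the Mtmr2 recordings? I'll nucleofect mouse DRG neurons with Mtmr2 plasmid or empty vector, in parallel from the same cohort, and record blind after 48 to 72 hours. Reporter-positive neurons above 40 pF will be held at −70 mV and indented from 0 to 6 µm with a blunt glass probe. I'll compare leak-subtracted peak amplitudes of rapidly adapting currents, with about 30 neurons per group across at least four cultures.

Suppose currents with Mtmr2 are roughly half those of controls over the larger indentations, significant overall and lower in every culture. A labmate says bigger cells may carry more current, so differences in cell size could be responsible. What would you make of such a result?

I'd first ask how different the cells would have to be for your labmate to be right. Even if current scaled directly with membrane area, the Mtmr2 neurons would need about half the capacitance of controls. Both groups come from the same preparations and must exceed 40 pF, so controls would have to average over 80 pF while the Mtmr2 cells clustered near the cut-off. Chance is very unlikely to produce that with 30 neurons per group and the same direction in every culture, and shrinkage that large would be conspicuous. A probe also activates channels mainly near where it presses, so current need not scale fully with cell area.

I'd also consider whether poorer voltage control could clip the fast peaks, but halving them would require a large, systematic difference in series resistance, which is unlikely in parallel, blind recordings.

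I would conclude that Mtmr2 overexpression reduces rapidly adapting mechanically activated currents, which are largely carried by Piezo2 in these neurons. You will already have capacitances, so show them alongside pA/pF values, where I expect the reduction to persist. Comparing thresholds and inactivation kinetics would then help distinguish reduced mechanical sensitivity from fewer available channels.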